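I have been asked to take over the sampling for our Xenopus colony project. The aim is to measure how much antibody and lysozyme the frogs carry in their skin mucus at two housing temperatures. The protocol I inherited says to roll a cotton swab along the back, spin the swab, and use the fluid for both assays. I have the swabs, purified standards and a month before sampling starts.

Everything I measure has to leave the swab first, and my standards skip that step. Cotton could keep much of one protein and little of the other. Swabbing every frog alike would hide this while giving me falsely low concentrations. I know that the best absorbent for salmon IgM need not be the best for salmon C5, but I have little to go on for frogs.

So I will gently collect mucus from spare animals without any absorbent, pooling where needed to get several weak and strong samples. I will split each into equal aliquots for cotton, gauze, wipe and a control containing no material. All will go through 0.45 µm spin filters at 13,000 × g for ten minutes at 4°C, and matched aliquots will share a plate.

For each protein I will calculate 100 × material concentration / control concentration and look for high, steady recovery. Cotton stays only where it passes. If I need two materials, I will check that both are gentle on skin, then use separate patches and tubes.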